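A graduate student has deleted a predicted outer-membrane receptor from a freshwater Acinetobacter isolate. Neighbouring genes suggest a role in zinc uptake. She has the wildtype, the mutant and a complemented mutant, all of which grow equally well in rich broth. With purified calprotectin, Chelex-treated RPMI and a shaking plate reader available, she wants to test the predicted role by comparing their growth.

**1. Which metals should her main series supply, and why?**

She should supply excess manganese, about 25 µM final, and add no zinc. Keeping both scarce seems natural, but calprotectin sequesters both. Wildtype cannot overcome manganese starvation by importing zinc, so it may grow as poorly as the mutant. Manganese therefore belongs throughout the main series. Dividing the top dose of 400 µg/mL by 24 gives about 17 µM heterodimer, each binding one manganese, so 25 µM exceeds its capacity.

**2. How should she prepare the plate?**

She supplements the RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄, 10 µM FeSO₄ and enough MnCl₂ for 25 µM in the wells. She combines four parts medium with one part calprotectin in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂, covering 0–400 µg/mL. The resulting calcium, about 0.7 mM, promotes tight binding.

Overnight cultures are diluted 1:20 into unsupplemented Chelex-treated RPMI for one hour, then 1:50 into wells. Parallel series receive neither metal, 25 µM zinc alone, or both. She adds minimal zinc to the main series only if a strain cannot grow there without calprotectin.

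**3. What would justify calling it a zinc-uptake gene?**

After inspecting raw curves, she normalizes growth at 10–12 hours to the same strain and medium without calprotectin, reporting an IC50 only for converged fits. The mutant should fall behind with manganese alone and recover with zinc. Rescue by itself is weak evidence, because zinc also saturates the manganese site. She confirms with 10–25 µM TPEN in rich medium, zinc rescue and complementation.

The evidence for this approach is thin, other labs' results are mixed, and the minimum effective manganese level is unknown. She should check doses, timing and manganese tolerance in her isolate first.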